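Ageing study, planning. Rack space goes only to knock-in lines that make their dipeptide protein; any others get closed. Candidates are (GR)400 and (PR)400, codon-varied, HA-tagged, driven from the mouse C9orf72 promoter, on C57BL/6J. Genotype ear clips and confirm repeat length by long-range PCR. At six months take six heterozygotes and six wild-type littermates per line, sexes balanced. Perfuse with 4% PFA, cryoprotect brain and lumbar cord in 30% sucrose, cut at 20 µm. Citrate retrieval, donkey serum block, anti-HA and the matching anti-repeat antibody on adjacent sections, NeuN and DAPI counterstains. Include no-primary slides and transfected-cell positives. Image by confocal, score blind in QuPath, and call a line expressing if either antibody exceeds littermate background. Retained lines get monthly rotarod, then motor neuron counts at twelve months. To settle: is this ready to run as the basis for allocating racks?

Closing a line is hard to undo, so we need to know what a blank section means. Staining reports accessible epitope concentrated enough to stand above tissue background, which is a narrower thing than whether the protein is made.

False positives look reasonably controlled. Lipofuscin, endogenous immunoglobulin and cross-reaction with arginine-rich proteins should also appear in wild-type littermates, and the no-primary slides help identify the source. Long-range PCR covers repeat contraction. Accepting either antibody also protects us if the tag is lost or one reagent is poor.

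False negatives are the harder case. The endogenous C9orf72 promoter gives modest expression, and these proteins may be spread diffusely rather than gathered into bright inclusions at six months. Poly-GR and poly-PR also bind RNA and ribosomal or nucleolar components tightly, so PFA can crosslink them into complexes that antibodies reach poorly. Citrate retrieval may help, but we cannot assume it does enough. Both antibodies face the same fixed tissue and low abundance, so they could fail together.

Would the transfected cells warn us? They typically contain far more protein and have been through different fixation, so they could glow while a truly expressing mouse looks like its littermate. Waiting for rotarod results would not settle it either, since an expressing line may have no early deficit. Transcript measurement would not prove translation. We need to examine extracted protein, and perfusing every animal with PFA largely removes that option.

I would not allocate racks on staining alone. I am fairly confident that it risks closing an expressing line, though I cannot say that either will stain blank. Make one change: require an independent biochemical negative before closure. To allow this, perfuse with saline, freeze one hemisphere and part of the cord, and fix the remainder. Test strongly solubilised extracts with a sensitive GR or PR immunoassay, using littermate lysate and low-level spikes to establish background and recovery. Keep any line that is convincingly positive by either method.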